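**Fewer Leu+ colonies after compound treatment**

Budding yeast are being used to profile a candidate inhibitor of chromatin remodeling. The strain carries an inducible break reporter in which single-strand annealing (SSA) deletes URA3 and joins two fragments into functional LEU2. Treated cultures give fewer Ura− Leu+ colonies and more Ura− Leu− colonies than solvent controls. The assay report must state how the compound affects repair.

**Possible cause:** SSA may have succeeded in colonies that failed on the replica. Counting these as end joining would give the compound a false mechanism. Evidence for this problem is limited to a fission yeast reporter, so check your own system.

**Deciding test:** From nonselective plates, sequence reporter junctions in at least 10–20 double negatives per condition. Include parental and Leu+ controls. Restored LEU2 with the intervening DNA absent confirms SSA. Require a junction sequence for end joining, and mark failed reactions unresolved.

**Correction:** Multiply the double-negative count by the fraction confirmed as SSA, add the Ura− Leu+ count, and divide by all colonies. Account for uninduced background and report binomial uncertainty in the sampled fraction. Counts need no reclassification if DNA and phenotype agree.

**Follow-up:** Quantify the rebuilt junction over time by qPCR, scaling to each condition's late value. Compare with break-site qPCR referenced to an uncut locus, because treatment might slow cutting. Restreak confirmed SSA clones for longer without leucine to look for recovery. State effects on survival, timing and junction type separately.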